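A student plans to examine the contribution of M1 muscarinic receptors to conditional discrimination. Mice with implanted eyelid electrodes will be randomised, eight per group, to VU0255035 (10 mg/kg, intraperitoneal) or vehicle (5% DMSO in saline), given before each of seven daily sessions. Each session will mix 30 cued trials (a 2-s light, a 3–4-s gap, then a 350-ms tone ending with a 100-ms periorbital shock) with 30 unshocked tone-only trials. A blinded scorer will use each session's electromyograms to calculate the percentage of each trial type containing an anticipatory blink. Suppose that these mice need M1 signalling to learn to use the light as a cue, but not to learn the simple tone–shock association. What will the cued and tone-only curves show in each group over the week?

In vehicle mice, both curves should rise initially and then separate, with cued responses climbing while tone-only responses level off or fall. In treated mice, both should rise together and stay close, showing conditioning without discrimination.

Controls learn that the light predicts which tones end in shock. Provided the dose blocks M1 effectively, treated mice cannot use that information, so they experience one tone reinforced half the time, which still supports conditioning.

Could the drug simply impair hearing or blinking? That would suppress responses on both trial types, whereas these mice learn the tone–shock association and should blink on tone-only trials at least as often as controls by the end. The missing gap therefore reflects failure to use the cue.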